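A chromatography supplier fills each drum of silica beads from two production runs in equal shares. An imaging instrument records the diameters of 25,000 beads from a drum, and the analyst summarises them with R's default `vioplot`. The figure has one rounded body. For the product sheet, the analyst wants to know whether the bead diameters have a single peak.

Suppose each run gives Gaussian diameters with spread σ, and their means differ by d. A Gaussian smoother replaces every observation with a bell of width h. Variances add, so each run is drawn with variance s² = σ² + h².

Placing the midpoint at zero, the expected curve is proportional to exp[−(x − d/2)²/(2s²)] + exp[−(x + d/2)²/(2s²)]. Its second derivative at zero has the sign of d² − 4s². A valley therefore appears only when d > 2√(σ² + h²), although the beads themselves have two peaks whenever d > 2σ.

Between those limits, the plot erases a real valley. For d = 2.5σ, h = 0.75σ is enough. Default `vioplot` can lose a gap of about this size even in huge samples, and a textbook bandwidth formula will not tell you how much it actually smooths.

The analyst therefore needs a check without h. Run `diptest::dip.test(x)` on unrounded diameters, reading a small p-value as evidence against one peak, and inspect `DataVisualizations::MDplot(x)`. If both are unremarkable, report "no evidence of multimodality", with the separation detectable in simulated samples of 25,000.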